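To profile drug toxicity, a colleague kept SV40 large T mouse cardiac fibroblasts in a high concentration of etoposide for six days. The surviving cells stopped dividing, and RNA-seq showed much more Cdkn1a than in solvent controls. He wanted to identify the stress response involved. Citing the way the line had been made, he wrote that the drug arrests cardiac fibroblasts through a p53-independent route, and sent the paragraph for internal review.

Expression data from large T fibroblasts can still contain a p53 response, because the protein is inhibited and its gene remains. Severe, continuing DNA damage may activate enough of it to drive transcription. Six days of etoposide plausibly qualifies, so the line's origin cannot support his conclusion.

He should confirm that Trp53 is intact and that damage persisted to harvest. He should then run Hallmark p53 and senescence enrichment on the full ranked gene list, and measure Cdkn1a, Mdm2 and Gdf15 by qPCR against the solvent samples. Coordinated induction is the result to expect. Cdkn1a rising alone would leave his explanation open, as other pathways can induce it. A colony assay after washout would show whether some cells escaped lasting arrest.

If the targets rise together, the paragraph should say that arrest was accompanied by p53 target induction. Claiming either dependence or independence requires repeating the treatment with p53 removed. These checks matter because the expectation comes from limited work on uncapped telomeres, and a drug may behave differently.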